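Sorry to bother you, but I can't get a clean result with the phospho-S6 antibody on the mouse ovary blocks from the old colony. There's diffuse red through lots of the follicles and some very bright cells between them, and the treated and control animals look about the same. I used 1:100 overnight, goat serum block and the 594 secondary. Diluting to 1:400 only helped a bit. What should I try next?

My best bet is that much of the red is autofluorescence, which would explain why dilution barely helped. Ovaries, especially from older mice, contain very bright, pigment-laden macrophages between follicles, and prolonged fixation adds diffuse background.

Before titrating again, compare three adjacent sections at the same exposure: one without antibodies, one with secondary only and one fully stained.

1. If the section without antibodies glows, usually in green too, it's autofluorescence. Apply filtered 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes after the secondary, then rinse well and mount in aqueous medium. TrueBlack is better if you also move to a 647 secondary, as Sudan Black adds far-red background.

2. If the signal appears with secondary only, check your primary's host. An anti-mouse secondary binds endogenous IgG in follicular fluid and plasma cells, so use a rabbit monoclonal or a mouse-on-mouse kit. If it's already rabbit, use a highly cross-adsorbed secondary at 1:500 to 1:1000.

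3. If only the full stain glows, some may be real, since granulosa and theca cells normally contain cytoplasmic phospho-S6. Try 1:400, 1:800 and 1:1600 after 15 to 20 minutes of citrate pH 6 retrieval, washing in TBS-Tween. Genuine phospho signal should disappear on a section pretreated with lambda phosphatase.

4. If staining is weak once the background is gone, suspect epitope loss from slow fixation or stored sections. Recut after trimming into the block, and run a promptly fixed positive control alongside. Staining confined to the tissue edge suggests slow fixation, which retrieval won't rescue.

For your next run, I'd do those controls with and without quencher, plus the dilution series. If background persists, switch to an anti-rabbit HRP polymer and DAB with a rabbit primary and peroxide block, checking a no-primary slide for brown pigment.

When comparing animals, match follicle stage and, if possible, cycle stage, since either can mask a treatment effect.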